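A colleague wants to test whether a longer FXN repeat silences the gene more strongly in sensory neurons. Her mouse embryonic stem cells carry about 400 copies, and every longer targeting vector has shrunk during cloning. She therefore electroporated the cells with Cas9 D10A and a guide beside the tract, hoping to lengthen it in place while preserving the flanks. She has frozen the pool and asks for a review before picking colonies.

I would repeat the electroporation with wild-type Cas9 ribonucleoprotein, making one double-strand break about 15 bp from the tract. Nicking expands the C9orf72 repeat, but it may give her no FXN expansions. Cutting leaves most FXN tracts unchanged and adds roughly 100–240 copies in about 3% of clones. She should screen 200–300 colonies by PCR beside parental DNA, confirm gains with long reads, and keep cut but unexpanded siblings to control for flanking indels. Evidence is thin and laboratories report mixed results, so she should check the yield on her first plate.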